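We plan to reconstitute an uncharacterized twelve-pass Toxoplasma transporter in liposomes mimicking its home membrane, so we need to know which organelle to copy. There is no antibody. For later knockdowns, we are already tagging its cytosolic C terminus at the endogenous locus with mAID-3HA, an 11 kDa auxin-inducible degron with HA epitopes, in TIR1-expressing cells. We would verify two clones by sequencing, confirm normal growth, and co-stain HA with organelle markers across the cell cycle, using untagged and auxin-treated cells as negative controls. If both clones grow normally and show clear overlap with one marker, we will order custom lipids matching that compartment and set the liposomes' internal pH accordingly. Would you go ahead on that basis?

The lipid order rests on the tagged transporter living where the untagged one does. Every proposed image shows the fusion, so that equivalence remains untested.

Untagged and auxin-treated cells establish that the signal is specific. Sequencing excludes a faulty junction, the endogenous promoter makes overexpression unlikely, and imaging across the cell cycle guards against mistaking a transient location for a permanent one. None of these addresses a sorting error caused by the tag, which both clones would share.

Such an error has a plausible mechanism. Cytosolic tails of membrane proteins often carry export, retrieval or adaptor-binding signals, some of which work only at a free C terminus. An 11 kDa addition could mask one or slow folding, leaving the transporter in the ER or Golgi, or diverting it to the plant-like vacuole. The result could be crisp overlap with a single marker in the wrong compartment. Any basal degradation through TIR1 could further distort which pool remains visible.

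Normal growth is the best argument against this, but it counts only if growth requires most of the protein to be correctly placed. This transporter is uncharacterized and may be dispensable in culture. Even a lethal auxin knockdown would not settle the matter, because a small, correctly delivered fraction could sustain the parasites while the misplaced majority dominated the image.

Many C-terminal fusions localize properly, so the observed compartment is more likely right than wrong. Misrouting is nevertheless a substantial risk, and the reconstitution would not expose it. Wrong lipids and pH could simply yield an inactive protein, indistinguishable from a failed purification or an incorrect substrate guess.

Tagging should proceed, but the order should wait for one independent localization. A parallel line should carry a single small epitope at the endogenous N terminus, or in a poorly conserved loop if an N-terminal targeting signal is predicted, with no degron and the native tail intact. Agreement with the same organelle marker would justify buying the lipids. Disagreement would leave the home membrane unassigned and the purchase on hold.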